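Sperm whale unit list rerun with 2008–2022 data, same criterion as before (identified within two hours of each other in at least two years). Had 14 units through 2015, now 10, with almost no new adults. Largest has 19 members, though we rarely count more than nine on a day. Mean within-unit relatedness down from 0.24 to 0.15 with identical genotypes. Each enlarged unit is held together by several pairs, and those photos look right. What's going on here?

Most likely your criterion is chaining separate units together as the record lengthens. Two qualifying years are much easier to accumulate in fifteen years than in eight, and links never expire. Sperm whale units regularly travel together for hours or days, often with preferred partners, so a couple of joint encounters can link several pairs at once, all with perfectly good photos. That would explain a unit of 19 seen nine at a time, and the fall in relatedness as pairs from different families get counted as unit mates.

The quickest check is to list the dates behind the bridging pairs. If they fall on a few shared days, while the original unit mates are together on most days they are seen, it is chaining. Also split relatedness in the enlarged units by the old labels. I'd expect about 0.24 within the old units and near background between them, with allele frequencies held constant.

Some units may also be merging, which can happen after they lose members, and they can meet your rule years before becoming constant companions. For each enlarged unit and well-observed year, tabulate the days the old units spent together and apart, and calculate modularity from daily half-weight indices based on shared surface clusters. Values above roughly 0.3 suggest subdivision, though sparse years can hide it. A merger shows as a sustained rise to being together on most days. Your daily counts argue against a completed one for the largest, unless many of the 19 have died or left, so check when each was last seen.

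To fix it, settle the list from those yearly results. Keep originally distinct units separate, even if they later merged, and record when. If subsets have always come and went together without a trend, keep one unit and label them. There is no validated cutoff between these cases, so run kinship tests both pooled and split.

For provisional units, use a criterion that scales with opportunity. I'd calculate half-weight indices with daily sampling periods and your two-hour association rule, over the years both animals were alive, and require about 0.5 as well as the two years. Try 0.3 to 0.6 to see whether membership is stable, and check that it roughly recovers your 14 units from the early data. For continuity with earlier papers, you could instead apply the old rule in sliding eight-year windows, though heavier effort will still add links. Either can hide a merger, so keep the yearly check. Avoid choosing the threshold by relatedness, which would make any kinship test circular.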